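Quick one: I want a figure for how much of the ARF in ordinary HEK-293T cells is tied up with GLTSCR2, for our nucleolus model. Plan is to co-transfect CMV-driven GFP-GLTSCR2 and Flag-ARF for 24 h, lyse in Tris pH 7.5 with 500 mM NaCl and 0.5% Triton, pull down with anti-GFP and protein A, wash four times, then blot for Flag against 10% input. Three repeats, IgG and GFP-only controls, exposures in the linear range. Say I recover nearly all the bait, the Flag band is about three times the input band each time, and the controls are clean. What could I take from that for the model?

You could say that about 30% of the soluble Flag-ARF comes down with GFP-GLTSCR2 when both are overexpressed (three times a 10% input, assuming you load the whole eluate). That won't give you the bound fraction in ordinary cells, so I wouldn't put it in the model.

The fraction bound depends on concentrations and competitors, and transfection changes both. CMV plasmids in 293T can easily give tens of times the normal level. Excess GLTSCR2 drives binding, while excess ARF can outstrip its usual partner, NPM1, leaving a very basic, sticky protein free to associate. The true figure could be near zero or above 30%. Clean controls exclude binding to beads or GFP, and surviving high salt suggests a sturdy complex, but neither tells you whether it forms at native levels.

Instead, immunodeplete endogenous GLTSCR2 from untransfected cells and measure how much ARF leaves the supernatant compared with IgG. ARF is readily detectable in 293T. Check that both proteins are extracted from nucleoli, and treat the result as approximate, since complexes can dissociate after lysis.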